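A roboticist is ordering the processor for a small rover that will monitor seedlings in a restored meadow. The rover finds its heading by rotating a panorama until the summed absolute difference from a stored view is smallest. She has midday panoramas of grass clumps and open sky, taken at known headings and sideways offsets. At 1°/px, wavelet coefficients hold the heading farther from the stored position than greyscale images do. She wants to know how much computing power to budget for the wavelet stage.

A budget drawn up now could pay for a stage that the rover does not need. Midday sky is much brighter than grass, so mismatches between the two can dominate a greyscale sum. The match then probably aligns nearby silhouettes, which move most when the rover is displaced. Wavelet details turn uniform sky into zeros, so her comparison mixes feature extraction with sky removal. Removing the sky alone can lift pixels from about last place to level with edges and ahead of wavelets at 1°/px.

She should therefore choose the encoding before the processor.

1. Convert the panoramas to greyscale and choose a sky threshold from the intensity histogram. Inspect the mask to make sure it spares bright ground.
2. Set the sky to zero in both stored and current views, keeping every other intensity. Confirm that this reduces sky-to-terrain contrast, because zero is not an optimised value. This is the main baseline, with raw greyscale reported beside it.
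3. Run both pixel versions, edges and wavelets at 0.5, 1, 2 and 4°/px. Begin with first-level vertical Haar detail magnitudes, and try horizontal details at coarse resolutions.
4. Count heading errors above 22.5° as failures, and find the sideways offset at which 10% of locations fail. Check that other error limits give the same order.
5. Repeat with 5° and 10° of pitch and roll, and with an obstruction added.

Wavelets belong in the budget only if they beat the sky-adjusted pixels under conditions the rover will meet. That is most likely under strong pitch, or at 0.5°/px, where fine detail from distant plants survives. The latter means four times as many pixels as she now processes, which would itself change the order. These expectations rest on limited simulation evidence, so her own meadow images should decide the purchase.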